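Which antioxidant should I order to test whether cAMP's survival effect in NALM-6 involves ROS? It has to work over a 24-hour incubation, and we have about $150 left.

Order sodium ascorbate (vitamin C), which should fit comfortably within your budget. Start at 100 µM, added an hour before the cAMP agonist and left in. Make it fresh and protect it from light. It oxidizes in medium, so check that its effect lasts.

Avoid the usual choice, N-acetylcysteine (NAC), with 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP. These pairs trigger apoptosis in B-cell precursor leukemia cells, apparently independently of ROS scavenging, which looks like lost protection.

Run vehicle, cAMP agonist, your death stimulus and the combination, each with and without antioxidant, and read annexin V with a viability dye. If antioxidant plus agonist kills clearly more than either alone, change antioxidant. Otherwise, compare the size of the cAMP rescue in each case. Antioxidants may reduce killing themselves, so aim for 40 to 60% death from the stimulus alone.

Because ascorbate can also generate peroxide, I'd spend the remainder on one unrelated antioxidant, checked the same way:

- Trolox at 100 to 200 µM is my pick for an inexpensive confirmation, though it mainly targets lipid peroxidation.
- MitoTEMPO at about 10 µM is better if you suspect mitochondrial superoxide, but could take most of your budget.
- Catalase at 500 to 1,000 U/mL is better if you suspect extracellular peroxide, since it stays outside the cells.
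- NAC is an option with forskolin or 8-Br-cAMP. Try 1, 2.5 and 5 mM, using the highest dose tolerated with the agonist present. Make a fresh 0.5 M stock in water (82 mg/mL), bringing it to about pH 7.4 with NaOH before making up to volume and filter sterilizing, since its acidity can kill cells. Leave out any 2-mercaptoethanol, which also affects thiol supply.

If you can borrow some CellROX, check live cells at about 2 and 24 hours to see whether cAMP changes ROS and ascorbate lowers it. An hour with 100 to 200 µM tert-butyl hydroperoxide makes a useful positive control.

If cAMP raises ROS and both antioxidants lower it and weaken the rescue, that supports ROS as part of the survival signal. If cAMP lowers ROS and antioxidants mimic it, protection probably involves limiting oxidative stress.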